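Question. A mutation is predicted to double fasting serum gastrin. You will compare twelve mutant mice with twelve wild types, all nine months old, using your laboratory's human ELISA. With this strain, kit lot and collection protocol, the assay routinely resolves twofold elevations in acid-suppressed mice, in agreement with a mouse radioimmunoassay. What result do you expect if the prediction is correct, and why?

Model answer. Age can affect gastrin, but the groups are matched. A subtler issue is the use of an assay across species, because a detector proven on one version of a molecule may report another as absent. A human gastrin kit can miss even established mouse hypergastrinaemia, perhaps for that reason, and give a false null.

Such a failure requires the assay to respond poorly to native gastrin in mouse serum. This one resolves real elevations of the predicted size under the same conditions, so I expect the mutants to read about twice as high, within sampling error. I would run it as usual with routine high and normal controls, compare log concentrations, and report the fold change with a Welch confidence interval.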